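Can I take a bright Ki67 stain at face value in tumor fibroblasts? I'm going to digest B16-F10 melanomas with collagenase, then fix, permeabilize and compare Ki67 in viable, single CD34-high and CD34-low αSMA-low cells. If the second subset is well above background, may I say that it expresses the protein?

Yes. Permeabilized staining can mislead when a secreted protein sits on the outside of cells. That happens with CXCL12 in these digests, where the CD34-low αSMA-low signal is mostly external, so assigning production takes a surface-only comparison and independent evidence.

Ki67, however, is a nuclear protein and isn't secreted. In viable single cells, specific staining reflects the cell's own expression, and an extra tube of intact cells would not change your interpretation. Set the gate with your normal background control and report the Ki67-positive fraction of each subset.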